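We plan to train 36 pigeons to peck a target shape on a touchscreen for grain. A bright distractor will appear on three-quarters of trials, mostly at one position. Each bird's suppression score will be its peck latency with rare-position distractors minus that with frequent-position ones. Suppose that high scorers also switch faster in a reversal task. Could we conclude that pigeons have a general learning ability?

Your score is the amount by which a disturbance shrinks, and birds may differ in how large that disturbance is. Whenever an extra trait contributes to a measure, the measure picks up that trait's associations. An MRI index of water movement beside brain vessels, for example, is raised by crossing nerve fibres, so differences in wiring can masquerade as differences in fluid movement.

A pigeon strongly drawn to conspicuous things has more delay to shed. It might also sample the other option sooner during reversal. That would yield your positive correlation without any shared learning ability. I am extrapolating from people, so this needs testing in birds.

In humans, suppression scores partly measure attentional capture, and your distractor-free quarter lets you check for that. Compute capture as rare-position minus distractor-absent latency, dividing the rare-position trials between the two scores so that they don't share noise. Report the raw correlation and the partial correlation given capture, with intervals. A few extreme birds could also prop up the score's reliability, so re-estimate that and both correlations without bivariate outliers. Attribute the link to learning only if it survives both checks.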